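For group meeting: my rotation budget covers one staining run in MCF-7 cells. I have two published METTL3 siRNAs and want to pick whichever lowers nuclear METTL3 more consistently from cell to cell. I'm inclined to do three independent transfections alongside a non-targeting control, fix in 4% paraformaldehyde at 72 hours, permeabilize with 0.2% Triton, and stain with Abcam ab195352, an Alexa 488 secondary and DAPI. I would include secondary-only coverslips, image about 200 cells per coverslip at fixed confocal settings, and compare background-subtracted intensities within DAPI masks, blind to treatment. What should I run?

Since the question is about consistency between cells, we need a single-cell readout. A blot could not distinguish a uniform partial knockdown from a strong one that misses a fifth of the population. METTL3 is mainly nuclear, so DAPI masks suit it, and paraformaldehyde followed by Triton should preserve it and give the antibody access. Seventy-two hours is a reasonable interval for the protein to fall.

Could the antibody mislead us? Secondary-only coverslips will not reveal nonspecific binding by the primary, so some residual signal might not be METTL3. However, that floor should be similar for both siRNAs, and loss of nuclear staining with two independent sequences would itself be good evidence of specificity. We would be less sure of the absolute depletion than of the ranking, which is all we need.

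MCF-7 cells grow in clusters whose interiors may transfect poorly, but both siRNAs face that problem, and three independent transfections will show whether a difference repeats. Cell cycle and nuclear size will add spread, for which the non-targeting control provides a baseline. Fixed settings and blinding handle the main imaging biases, and 200 cells will estimate a poorly depleted fraction to within several percentage points. As for what consistency means, a narrow distribution alone could reward an siRNA that does nothing, while a coefficient of variation inflates as the mean approaches background. The informative feature is how many cells stay bright.

Let's run it as proposed. We will compare the nuclear intensity distributions with the control from the same transfection, treating transfections as the replicates, and choose the siRNA that repeatedly leaves fewer cells with control-like staining. If the order changes between transfections, we have no clear winner on consistency and can take the one with the lower median.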